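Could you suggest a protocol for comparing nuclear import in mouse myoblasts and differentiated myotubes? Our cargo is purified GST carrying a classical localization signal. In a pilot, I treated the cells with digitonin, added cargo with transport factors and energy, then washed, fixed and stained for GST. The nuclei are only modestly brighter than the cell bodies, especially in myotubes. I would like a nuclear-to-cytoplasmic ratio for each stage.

Put 0.01% Triton X-100 in the import reaction. GST cargo can cling to the cytoplasmic structures that digitonin leaves behind and survive washing, so myotubes could score lower simply by holding more of it.

Avoiding detergent seems safer, but this dose is below the critical micelle concentration and can reduce sticking while nuclei still accumulate cargo.

Combine the Triton with 1 µM each of cargo, importin α, importin β1 and NTF2, plus 2 µM Ran and an energy-regenerating system. Incubate for an hour at room temperature, wash, fix and measure at least 30 cells per condition.

Support for the additive is qualitative and comes from one human line, so compare no blocker, Triton and 1% BSA at both stages using identical imaging. After the full incubation, stain for PARP without further permeabilization. Nuclei should stay dark, while a 0.25% Triton control should stain. Also confirm that a cargo-sized dextran stays out and that import needs receptors and energy.

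Choose the cleanest condition that passes at both stages. If nuclei leak, lower the Triton or use BSA at the full 10 mg/mL.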